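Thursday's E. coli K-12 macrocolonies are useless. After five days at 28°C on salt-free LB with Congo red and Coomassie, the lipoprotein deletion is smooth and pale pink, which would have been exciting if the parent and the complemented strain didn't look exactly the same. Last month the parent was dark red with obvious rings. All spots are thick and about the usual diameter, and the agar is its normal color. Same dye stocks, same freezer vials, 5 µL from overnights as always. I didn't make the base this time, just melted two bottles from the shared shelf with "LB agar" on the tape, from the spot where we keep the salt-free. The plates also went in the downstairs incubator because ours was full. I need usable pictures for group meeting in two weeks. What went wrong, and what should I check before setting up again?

My best bet is that those bottles were ordinary LB with salt. Salt suppresses csgD expression and therefore curli, giving well-grown but smooth, pale colonies. The other good candidate is the downstairs incubator running warm, since K-12 curli production falls off above about 30°C. Because the parent failed too, this run says nothing about your deletion.

Today, ask who made the bottles, and leave a thermometer in water on the shelf you used overnight. Ask whether anyone turned that incubator up to 37°C. If you have leftover agar and a conductivity meter, soak equal pieces of it and known salt-free agar in deionized water. Salted LB will read much higher.

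Don't wait for answers to restart. Make your own base with 10 g tryptone, 5 g yeast extract and 15 g agar per liter, add your usual dyes (typically 40 µg/mL Congo red and 20 µg/mL Coomassie), and reserve space in your own incubator at a verified 28°C. Put one extra parent plate downstairs. If only that one stays pale, it was the incubator, and if both turn red, it was most likely the bottles.

Spot all three strains together on several plates, with a backup set two days later. Photograph on days 3, 5 and 7, which still leaves time before group meeting.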